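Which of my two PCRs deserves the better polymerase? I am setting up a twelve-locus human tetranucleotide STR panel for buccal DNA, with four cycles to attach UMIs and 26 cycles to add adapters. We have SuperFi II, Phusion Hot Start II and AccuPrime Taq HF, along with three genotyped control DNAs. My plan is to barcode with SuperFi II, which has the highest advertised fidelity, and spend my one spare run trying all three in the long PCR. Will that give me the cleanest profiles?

Most people pick by fidelity and optimize the step with the most cycles, but both habits mislead with STRs. Fidelity describes substitutions, whereas your main artifact is stutter from strand slippage. SuperFi II and Phusion both have proofreading and a DNA-binding domain, and you should still expect roughly half the stutter if you barcode with Phusion. Making that swap in the adapter PCR tends to help less, even before consensus. Nor will UMIs level things out, since early slips can take over a family and carry the gap into the consensus reads.

Spend your run on the barcoding enzyme instead.

1. Make Phusion your baseline. Use 0.1 U in 10 µL with its buffer, 1 ng DNA, 40–100 nM of each primer, 0.2 mM dNTPs, 2.5 mM MgCl₂ and 0.5 M L-carnitine. Anneal near 59 °C for six minutes in each of the four cycles.
2. Barcode each control separately with every candidate, and finish all libraries with one adapter enzyme. You can refine that one later.
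3. Look at how many of your total reads land on STRs at these low enzyme and primer levels. AccuPrime may waste most of them.
4. Per locus, calculate n−1 reads divided by all assigned reads, then do the same for n+1 and for other errors. Recalculate on consensus reads, with a three-read minimum per family. Watch AccuPrime for extra substitutions.
5. Look inside families that voted for a wrong sequence. If no member is correct, barcoding is the likely source.
6. Set your stutter cutoffs from these numbers, and redo them whenever the enzyme or lot changes.

Trust your controls over my factor of two. It has not been established across many panels, and your lot, cycling or repeat lengths could alter it.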